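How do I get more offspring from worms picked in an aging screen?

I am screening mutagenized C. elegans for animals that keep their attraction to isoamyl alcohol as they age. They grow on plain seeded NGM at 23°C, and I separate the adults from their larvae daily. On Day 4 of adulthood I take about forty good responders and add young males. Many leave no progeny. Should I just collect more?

Try a single day of FUdR at the onset of adulthood. Although it is known for preventing progeny, brief exposure followed by withdrawal can give aged, mated hermaphrodites more offspring than males alone do. Staying drug-free may be costing you broods.

With your next batch, start 25 µM FUdR 48 hours after egg preparation. At 72 hours, wash the animals onto seeded plates without it. Select on Day 4 and add unmutagenized Day 1 males. Support for this is thin, so compare pulsed and untreated mated wild type before deciding how many to collect.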